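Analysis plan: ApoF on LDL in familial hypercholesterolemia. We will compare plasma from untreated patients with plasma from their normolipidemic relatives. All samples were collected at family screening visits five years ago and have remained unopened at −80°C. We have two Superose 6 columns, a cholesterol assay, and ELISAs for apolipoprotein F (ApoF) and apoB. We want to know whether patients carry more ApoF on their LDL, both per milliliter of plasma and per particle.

ApoF profiles from these samples will reflect both the donor and the freezer. In fresh plasma, ApoF elutes with LDL and in a 470 kDa HDL-associated complex. At −80°C it gradually leaves LDL, even in unopened tubes, and forms a new peak near 96 kDa. After five years, assaying only LDL fractions would miss most of it and could erase a group difference. Because the 470 kDa pool appears stable, we will credit the new peak to LDL:

**Original LDL-bound ApoF = LDL-peak ApoF + 96 kDa-peak ApoF.**

1. We will measure plasma lipids, then pass the plasma through a 0.45 µm filter. This order matters because filtering can remove up to half the triglyceride.
2. We will separate 400 µL on the two columns in tandem, collecting 1 mL fractions.
3. We will locate LDL by cholesterol and the 96 kDa region with size standards, and assay ApoF in every fraction from before LDL until past albumin.
4. We will divide the ApoF profile at its valleys and total concentration times fraction volume within each peak. The three peaks should recover about 90% or more of the ApoF loaded, as measured in unfractionated plasma.
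5. We will apply the formula, excluding the 470 kDa peak, and divide by 0.4 mL to obtain the plasma concentration.
6. For ApoF per particle, we will divide the summed amount by apoB in the whole LDL peak, both in moles. Using only part of that peak would inflate the ratio.

We will match groups on storage time and run fresh plasma, which should lack the 96 kDa peak. Results will be reported as reconstructions. The supporting evidence is limited and comes from one laboratory, so we will compare groups without claiming exact individual values or applying a fixed correction factor.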